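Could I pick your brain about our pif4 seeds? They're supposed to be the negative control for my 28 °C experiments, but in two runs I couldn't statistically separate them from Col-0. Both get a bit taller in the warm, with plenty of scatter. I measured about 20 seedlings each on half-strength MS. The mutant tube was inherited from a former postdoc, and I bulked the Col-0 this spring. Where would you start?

I'd start with your Col-0, because it should get much more than a bit taller. In a good assay it at least doubles in length between 20 and 28 °C, and 20 seedlings are plenty to separate it from pif4. The mutant often elongates slightly too, so your results may just mean the conditions aren't bringing out the wild-type response.

My first suspect is light that's too bright for your schedule, followed by a smaller temperature gap than you think. Do your plates go straight into the warm after stratification? In long days or continuous light, Col-0 treated that way can barely respond at 100 µmol/m²/s, because cryptochrome 1 restrains PIF4. Measure the light at plate level in both cabinets, then log the temperature inside a dummy plate through a day and night. Try four days at 20 °C followed by four at either 20 or 28 °C, in long days at about 100 without sucrose, since the cool start allows a strong response at that brightness. If you need warmth from germination, dim to about 10 with neutral mesh. Lamps differ, so try both in one run.

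The scatter could come from mismatched seed. Old seed often germinates slowly, and recently harvested seed can retain some dormancy, so seedlings end up at different stages when you shift them. Stratify both for four days, sow them side by side on the same plates, and exclude anything that hasn't germinated by day two. Grow both genotypes together now to get matched stocks for later.

I'd also genotype the inherited tube while that runs, since it could be mislabelled or mixed. Find out which allele it is and test eight to ten individual seedlings, with Col-0 alongside. For a T-DNA allele, use both the gene-specific pair and the border reaction. A wrong tube wouldn't explain weak Col-0, but you could have both problems.

If Col-0 stretches and pif4 stays short, you're in business, and the comparison to report is the genotype by temperature interaction. If both stretch equally, suspect the stock and reorder from NASC or ABRC. If neither does under verified conditions, borrow Col-0 from a lab where the assay works and try short days, which can work even in bright light.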